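Dear student,

A fixative can rearrange the very material it is meant to hold still. Structural biologists meet this when they give purified proteins the formaldehyde dose used for cells. Within minutes the molecules can aggregate and appear too large, although the chemical links between their parts still look plausible. Any size measured after preservation may partly reflect the preservative, which brings me to your project.

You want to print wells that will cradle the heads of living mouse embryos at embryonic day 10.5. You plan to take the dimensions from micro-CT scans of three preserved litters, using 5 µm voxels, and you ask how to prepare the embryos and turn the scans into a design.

Your heads, like those proteins, will be treated before they are measured, and crisp scans may reassure you as falsely as plausible links. Embryos, however, tend to shrink, so your wells could pinch.

Bouin's solution can remove 26–27% of linear size, beyond the customary 10–20%, leaving you to divide by about 0.735. Formaldehyde–glutaraldehyde mixtures lose only 2–8%, though heads can still deform when scanned in air. Start with 4% formaldehyde and 5% glutaraldehyde overnight, then an hour in iodinated contrast. Labs report mixed results, so photograph the same embryos submerged when fresh, fixed and scanned. Check their shapes, and divide your design dimensions by the fraction of size retained.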